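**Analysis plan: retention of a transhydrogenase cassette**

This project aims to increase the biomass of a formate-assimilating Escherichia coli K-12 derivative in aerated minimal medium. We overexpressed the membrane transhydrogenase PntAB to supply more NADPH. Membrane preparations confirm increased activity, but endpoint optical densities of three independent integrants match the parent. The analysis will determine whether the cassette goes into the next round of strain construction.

Untreated growth cannot settle this, because formate impairs respiration and added NADPH may cause enough oxidative damage to offset a real gain. Support comes from limited yeast work and findings elsewhere conflict, so we will test it in this host.

**Design.** Three clones per strain will receive either 10 mg/L butylated hydroxytoluene or matched acetone, with the dose reduced if the parent suffers. Flasks will be serially passaged beside carbon-free controls.

**Primary outcome.** Using final biomass, we will estimate I = (protected integrant / protected parent) / (unprotected integrant / unprotected parent), with a log-scale confidence interval. We will infer a concealed benefit only if the interval for I lies above one and protected integrants outgrow the protected parent.

**Supporting measurement.** Oxidant levels will be read after 30 minutes in 20 µM dichlorofluorescin diacetate (485/535 nm), normalized to density.

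**Decision.** A specific rescue, confirmed by menadione preconditioning, will justify keeping the cassette and adding superoxide dismutase. Persistently high oxidants will count as inconclusive. If they were never raised, or drop without a growth gain, we will examine flux, ATP and assimilation.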